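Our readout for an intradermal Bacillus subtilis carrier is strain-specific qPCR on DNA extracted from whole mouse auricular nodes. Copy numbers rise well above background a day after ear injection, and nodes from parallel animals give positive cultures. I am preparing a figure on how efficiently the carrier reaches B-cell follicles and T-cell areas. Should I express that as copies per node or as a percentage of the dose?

Neither unit measures that, because extraction pools interior DNA with DNA from bacteria on the capsule and in adjoining vessels. Plating shares this blind spot. Prepare additional nodes with their surroundings intact, sample multiple levels, and stain for the carrier, B220 and CD3. Across each full section, sort all intact bacteria into four bins: adjoining tissue, capsule or subcapsular sinus, follicles, and T-cell areas. For each mouse, plot the counts and the last two bins divided by the total. Present culture beside this as evidence of viability, and label qPCR as total node-associated DNA.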